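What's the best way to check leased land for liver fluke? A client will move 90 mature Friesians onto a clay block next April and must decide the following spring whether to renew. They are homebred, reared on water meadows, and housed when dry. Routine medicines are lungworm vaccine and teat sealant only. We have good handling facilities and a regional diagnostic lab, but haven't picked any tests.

Best answer: You'll be using these cows as detectors, and they have been used before. A detector that holds on to earlier exposure doesn't start at zero, so its final reading overstates what the new site contributed. With water meadows in their past and no flukicide since, these cows could test positive next winter on perfectly safe land, and your client would drop a good lease.

It is tempting to assume that mature cows have outgrown their heifer infections. Apparently many can stay seropositive for years, probably because losing most of their flukes still leaves a few. Finding eggs won't date the infection either.

Start before the April move. Request numerical S/P% values for the cows, with some second-season heifers and first-lactation animals for comparison, and add coproantigen tests or egg counts for the adults. Moderate values tapering with age, with little in the faeces, suggest lingering infection. High values in old cows with strong faecal results suggest reinfection as adults, though no validated threshold divides the two.

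Above all, identify the cows that are negative in both blood and faeces, and make the block their only source of fresh grass. Bleed them again at housing. Antibodies take two to four weeks to appear, coproantigen six to eight and eggs longer, so leave the faecal tests until winter. Base your advice on whether those cows convert, and if none does, report low risk for that season and recheck after a very wet year.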